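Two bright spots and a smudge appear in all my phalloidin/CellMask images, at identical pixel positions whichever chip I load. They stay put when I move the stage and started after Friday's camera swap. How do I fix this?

The bright spots are most likely hot pixels on the new camera, and the smudge is probably dust or a fingerprint on its window or adapter.

To check, cap the camera and take a frame at your usual exposure. Spots that remain come from the sensor. Let it reach its cooling setpoint and turn on defect pixel correction, which may have been enabled on the old camera. If they persist, subtract an average of about 20 dark frames at matching exposure, gain and temperature, or replace those pixels with their neighbours' median. If they vanish when capped, look for a light leak at the new mount.

For the smudge, image an evenly lit blank field and rotate the camera slightly on its adapter. Dirt on the camera stays at the same pixels, while dirt on optics that didn't rotate moves across the image. Use a hand blower first, then, if the manufacturer allows it, a lens swab barely dampened with the recommended solvent. Avoid canned air, and never touch a bare sensor. If the mark is behind the sealed window, contact the supplier.

You can rescue the images taken since Friday with dark subtraction and flat-field correction. Record those references for each channel before rotating or cleaning anything, while the smudge is still in the same place.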